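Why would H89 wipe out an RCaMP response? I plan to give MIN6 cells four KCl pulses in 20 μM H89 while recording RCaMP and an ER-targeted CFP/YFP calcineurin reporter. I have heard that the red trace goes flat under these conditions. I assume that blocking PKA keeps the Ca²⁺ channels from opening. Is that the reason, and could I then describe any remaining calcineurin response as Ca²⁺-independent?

The trace does go flat, but the cells keep spiking. The high-affinity indicator YC-Nano50 still detects spikes in 20 μM H89, and the ER calcineurin reporter climbs in steps. Most likely the surviving spikes are too small for RCaMP, which binds Ca²⁺ less tightly, although H89 might instead interfere with RCaMP's signal. Whether PKA is involved is unknown. YC-Nano50 helps under either explanation because it differs in design as well as affinity.

Since YC-Nano50 occupies the CFP and YFP channels, express it with RCaMP in parallel dishes without your calcineurin reporter. Give all dishes the same four pulses, with and without H89. Add the drug before the first pulse and replace it after each wash. Confirm that both indicators follow the pulses in untreated cells.

Then count YC-Nano50 rises that coincide with a pulse, reverse afterward and exceed the response to a buffer-only exchange. Where these appear beside flat RCaMP, write that spikes persist in parallel cells, make no claim about their size, and leave "Ca²⁺-independent" out of your description.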